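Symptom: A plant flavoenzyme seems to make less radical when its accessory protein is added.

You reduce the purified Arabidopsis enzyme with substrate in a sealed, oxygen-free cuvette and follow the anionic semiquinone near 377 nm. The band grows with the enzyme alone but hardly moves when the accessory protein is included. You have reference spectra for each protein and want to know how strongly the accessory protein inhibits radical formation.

Traces like these are the sum of several changes. Semiquinone raises the absorbance, hydroquinone formation lowers it, and protein binding can weaken the semiquinone's own band. A fit to free-enzyme spectra misses the last change, so an apparent inhibitor may actually increase the yield.

To diagnose this, titrate the enzyme anaerobically with dithionite until the band peaks. Add accessory protein at assay concentrations, with no more reductant, and compare the spectrum with the dilution-corrected sum of the separate spectra. A fast drop in stopped flow, without reduction of the accessory protein, suggests binding. Confirm by electron paramagnetic resonance (EPR) that the radical survived.

To get the yield, freeze matched endpoints with and without accessory protein. Record nonsaturating EPR spectra, convert their double integrals to concentrations using standards run identically, and correct for any resting signal. Judge inhibition from those concentrations.

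This optical effect is documented for only one protein pair. If your mixed and summed spectra agree in each relevant redox state, keep using the ordinary fit.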